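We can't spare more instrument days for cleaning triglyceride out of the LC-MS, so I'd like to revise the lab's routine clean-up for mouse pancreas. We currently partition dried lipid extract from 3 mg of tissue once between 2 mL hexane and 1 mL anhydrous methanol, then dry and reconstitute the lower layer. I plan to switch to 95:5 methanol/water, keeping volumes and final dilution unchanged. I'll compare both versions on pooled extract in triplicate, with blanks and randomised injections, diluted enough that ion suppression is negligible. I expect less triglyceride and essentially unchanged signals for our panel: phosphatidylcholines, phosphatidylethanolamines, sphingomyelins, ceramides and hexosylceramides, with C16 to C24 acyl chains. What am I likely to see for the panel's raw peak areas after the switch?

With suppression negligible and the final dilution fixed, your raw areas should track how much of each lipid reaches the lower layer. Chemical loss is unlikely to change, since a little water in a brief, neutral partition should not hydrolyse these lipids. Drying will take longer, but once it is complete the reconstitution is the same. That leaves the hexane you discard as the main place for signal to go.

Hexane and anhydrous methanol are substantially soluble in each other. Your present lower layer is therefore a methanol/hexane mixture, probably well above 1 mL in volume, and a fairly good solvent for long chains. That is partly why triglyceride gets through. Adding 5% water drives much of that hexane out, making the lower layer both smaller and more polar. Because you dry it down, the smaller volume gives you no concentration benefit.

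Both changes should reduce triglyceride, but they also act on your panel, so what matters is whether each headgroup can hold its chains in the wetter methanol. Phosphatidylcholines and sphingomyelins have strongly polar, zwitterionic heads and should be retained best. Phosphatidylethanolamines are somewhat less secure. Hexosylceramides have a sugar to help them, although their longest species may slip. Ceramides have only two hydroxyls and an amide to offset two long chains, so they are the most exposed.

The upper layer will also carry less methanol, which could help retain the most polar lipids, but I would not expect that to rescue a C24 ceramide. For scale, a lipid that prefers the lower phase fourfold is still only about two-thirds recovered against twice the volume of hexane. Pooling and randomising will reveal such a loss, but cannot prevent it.

What I still need is where the line between retained and lost lipids actually falls. Structure ranks the classes, but it cannot tell me whether only C24 ceramides cross that line, or every ceramide, or some hexosylceramides too. Here I have to rely on what has been measured for this solvent pair. Ceramides tend to move as a class, losing around half their signal or a bit more at 5% water, and the short ones show no evident protection. Hexosylceramides and phosphatidylethanolamines turn out to stay below with the choline lipids. The supporting data are modest, so the figure is only a guide.

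You are therefore likely to see far less triglyceride, substantially smaller ceramide peaks from C16 through C24, and little change in the other four classes. Analyse the upper layer from each pooled replicate as well, since a matching rise in its ceramides would confirm the cause.

For the routine itself, I would try 98:2 methanol/water alongside your two versions. It normally takes out most of the triglyceride and keeps about three-quarters of the present ceramide signal.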